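One lost doubling is enough to turn a culture that is 20% edited into one that is 11% edited. My reading says such declines can follow delivery of a gene editor with polyethylenimine, probably because edited cells take up the most toxic reagent. Generally, then, expansion favours whoever carries the lightest load.

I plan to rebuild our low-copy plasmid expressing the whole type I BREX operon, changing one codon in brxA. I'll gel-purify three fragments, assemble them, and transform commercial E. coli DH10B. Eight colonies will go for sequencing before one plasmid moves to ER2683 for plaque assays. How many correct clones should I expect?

Between assembly and sequencing lies a night of growth with the system active, so I sample only what can thrive. Cells with intact operons would be the heavily dosed cells, and those with defective operons their luckier neighbours. I could get eight useless plasmids and blame my assembly. Gentler delivery won't help me, though, since this burden would be inherited.

The analogy can't give a number, but this operon's known behaviour suggests none. It comes out of DH10B with inactivating mutations, probably selected, and out of ER2683 correct. I'll transform ER2683 directly, read several plasmids end to end, and store the good clones there. If different disabling changes keep appearing, I'll question the host before ordering more sequencing.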